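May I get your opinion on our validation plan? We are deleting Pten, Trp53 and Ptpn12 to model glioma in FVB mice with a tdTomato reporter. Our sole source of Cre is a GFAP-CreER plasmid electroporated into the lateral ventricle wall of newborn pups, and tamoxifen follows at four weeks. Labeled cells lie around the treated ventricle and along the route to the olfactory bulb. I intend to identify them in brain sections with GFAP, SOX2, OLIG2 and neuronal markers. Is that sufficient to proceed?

Reporter labeling arises when a cell contains CreER, receives tamoxifen and excises the stop cassette, after which its descendants stay fluorescent. The possible map is therefore limited by which cells have the driver DNA.

With an inherited GFAP-CreER transgene, every cell has it, and a small share of skin endothelium can recombine. Those cells remain inconspicuous after Pten/Trp53 deletion but can produce angiosarcoma in nearly all animals with your three genes deleted. That situation calls for CD31 staining and a deliberate search of skin vessels.

Your driver, however, is a plasmid delivered to cells lining the ventricle. Skin endothelium never receives it, so systemic tamoxifen has no CreER to activate there. Your brain panel is appropriate, and a skin vessel survey is unnecessary.

Go ahead with serial sections from the ventricle through the olfactory bulb. Report the proportion of tdTomato-positive cells carrying each marker in several mice, and include electroporated animals without tamoxifen to measure leak. Confirm deletion of the three genes by PCR in labeled tissue, then begin the cohort.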